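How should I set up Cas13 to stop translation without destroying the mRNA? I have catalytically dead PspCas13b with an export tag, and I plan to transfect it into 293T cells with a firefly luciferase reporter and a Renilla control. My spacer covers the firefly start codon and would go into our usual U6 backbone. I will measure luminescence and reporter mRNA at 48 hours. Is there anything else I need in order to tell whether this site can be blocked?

Your protein and target site are good choices, but use a U1 guide cassette. With U6, dead Cas13b represses more weakly and on some targets fails altogether, even with a spacer that supports cleavage. You could end up rejecting a perfectly usable site.

U6 guides for CasRx are mostly nuclear even when the protein is cytosolic. The same is likely for Cas13b, although U1 might just provide more intact guide. Either way, U1 gives better reporter blocking with PspCas13b in transfected human lines, which is exactly your setup.

Assemble these parts in order:

1. Begin with roughly 400 bp of the human U1 promoter.
2. Place an adenosine at +1.
3. Add your 30-nucleotide spacer and the direct repeat in place of the snRNA body. Stem-loop 4 must go, as must the Sm site, which directs import back into the nucleus.
4. Finish with the native downstream region and 3′ box.

Make a non-targeting U1 guide too, and compare firefly/Renilla ratios against it in replicate. Read lower luminescence with unchanged mRNA as a translation block.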